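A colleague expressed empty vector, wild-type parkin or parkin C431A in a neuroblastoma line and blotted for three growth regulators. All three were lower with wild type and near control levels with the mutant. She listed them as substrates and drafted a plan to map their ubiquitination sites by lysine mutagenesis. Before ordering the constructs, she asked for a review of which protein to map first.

First retest the candidates with catalytically intact parkin carrying an N-terminal nuclear export signal (NES). Parkin also represses transcription, and changing its catalytic cysteine can disable that activity too. Recovery with C431A could therefore send her looking for lysines on a protein that parkin never ubiquitinates.

She should confirm nuclear depletion by imaging and fractionation, then titrate wild type (WT) to match the fusion, which may express poorly. Next she should measure each candidate's mRNA and protein under both constructs and empty vector (EV). Normalized bands give the retained effect, R = (EV − NES)/(EV − WT).

The best candidates for mapping have R near or above one while their mRNA stays at control levels with the fusion. Recovery of both protein and mRNA points to repression. Intermediate values could reflect both mechanisms or incomplete export.

This separation has little validation, tags can alter ligase activity, and export would also prevent degradation inside the nucleus. She should confirm binding and either ubiquitination or a shortened half-life before ordering any lysine mutants.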